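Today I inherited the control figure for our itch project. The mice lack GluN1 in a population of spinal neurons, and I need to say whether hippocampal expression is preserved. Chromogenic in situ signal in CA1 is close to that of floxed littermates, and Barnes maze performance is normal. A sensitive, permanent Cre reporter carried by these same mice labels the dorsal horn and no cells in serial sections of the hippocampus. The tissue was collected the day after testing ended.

Can I take the staining at face value? It would mislead me if Cre had acted in some CA1 neurons, because cells that still express GluN1 can keep a packed layer dark while many neighbors have lost their receptors. Normal maze performance would not exclude that either.

Here, though, the hippocampus has no reporter labeling. The label is permanent, so even brief Cre activity during development should have left a mark, and the dorsal horn shows that it works in these animals. A reporter also needs only one recombination event, whereas a knockout needs two. I have no reason to suspect hidden deletion, and no reason to book the recording rig.

I'll make the usual comparison. That means measuring background-corrected CA1 signal in matched sections developed together, staying blind to genotype, and averaging to one value per mouse. I'll plot both groups beside the reporter images and give the difference with its confidence interval. The legend will say that the hippocampus showed no detectable recombination and comparable GluN1 mRNA staining. The maze gets its own panel.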